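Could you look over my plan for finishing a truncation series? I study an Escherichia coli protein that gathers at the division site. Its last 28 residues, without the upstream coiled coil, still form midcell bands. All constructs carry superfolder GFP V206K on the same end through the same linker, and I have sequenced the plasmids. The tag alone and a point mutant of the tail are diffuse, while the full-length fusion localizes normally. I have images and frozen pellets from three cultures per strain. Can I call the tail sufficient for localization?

A hasty write-up would treat a few good bands as typical without checking how many cells have them or whether the fusions are intact. Your reading of the experiment is sound, however, and only routine work remains.

Removing a coiled coil causes trouble when the tag can supply the lost pairing. Although sold as a monomer, mCherry appears able to do this in bacteria, even when tag-only and point-mutant controls are diffuse. Such a result calls for comparing a strictly monomeric GFP with dimerizing variants of itself. Your GFP already has the monomerizing lysine at position 206, so the tail has passed the deciding test. You have no need to build the dimerizing variants.

Finish the analysis as usual.

1. Blot the pellets with an antibody against GFP. Confirm that the fusions are intact and similarly abundant, since a cleaved point mutant would look diffuse whatever its binding ability.
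2. Define a midcell band before scoring, and apply that definition to every strain. Use cultures at comparable growth stages, because division sites come and go during the cell cycle.
3. Score about 100 cells from each of your three cultures. Divide the number with a band by the number of fluorescent cells, and show each culture's value.
4. Compare the tail with the full-length fusion, the point mutant and the free tag.

If the counts support your images, report that the last 28 residues are sufficient for midcell localization without an added dimerizer, and name the GFP variant. Avoid saying that the tail binds as a monomer, because it might associate with itself. If you also want to claim that it does the protein's job in division, assay that separately, as a correctly placed fragment may have only partial activity.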